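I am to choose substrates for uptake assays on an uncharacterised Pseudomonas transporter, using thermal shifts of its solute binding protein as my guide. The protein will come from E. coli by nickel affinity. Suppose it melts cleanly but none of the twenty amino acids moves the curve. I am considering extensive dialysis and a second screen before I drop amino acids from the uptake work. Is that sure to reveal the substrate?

No, but skipping it could make me discard the real substrate. A tight binder of a common metabolite can look flat after ordinary purification, then shift about 10 °C after exhaustive dialysis. The evidence is thin, mainly one arginine-binding protein, and the success rate is unknown. Retained host ligand or an interfering contaminant might be responsible. Excess ligand should stabilise even occupied protein, but that is no reason to skip the attempt. I will dialyse four consecutive times with strong agitation and rescreen all twenty before choosing uptake substrates.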